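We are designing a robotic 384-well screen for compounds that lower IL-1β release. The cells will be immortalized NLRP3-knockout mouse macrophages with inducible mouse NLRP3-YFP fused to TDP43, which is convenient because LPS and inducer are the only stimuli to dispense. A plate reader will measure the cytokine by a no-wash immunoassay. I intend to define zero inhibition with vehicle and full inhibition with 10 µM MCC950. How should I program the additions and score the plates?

Change the compound in your inhibited wells first. This fusion clusters, signals without a trigger and resists MCC950, even though its binding site is unmutated. Expect those wells to read close to vehicle. A different detector cannot help, because the cytokine really is released, and your scores would be divided by a difference near zero.

Use oridonin at 0.5–2.5 µM or CY-09 at 1.56–6.25 µM, both of which suppress this fusion dose-dependently. Take the highest dose in the range that spares cells expressing a trimerized pyrin domain. That construct signals without NACHT, so a fall in its output points to effects on priming, viability or downstream steps. Confirm drug activity on nigericin-stimulated wild-type NLRP3.

Have the robot dispense library compounds and controls, wait 30 minutes, and then add LPS and inducer. Sample about 11 hours later. Score each well as 100 × treated/vehicle, and judge plate quality by the separation between vehicle and reference wells. Load oridonin or CY-09 as the reference on every plate.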